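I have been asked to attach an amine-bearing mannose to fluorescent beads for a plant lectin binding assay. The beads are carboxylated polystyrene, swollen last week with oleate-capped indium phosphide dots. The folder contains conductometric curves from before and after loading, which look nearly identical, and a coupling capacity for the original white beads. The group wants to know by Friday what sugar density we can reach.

Those curves arise from exchanging protons, which reach places my sugar cannot. Oleate-capped dots tend to settle at the bead surface, probably on its carboxyls, and their ligands seem to add titratable groups. Matching curves could thus conceal a loss of about two-thirds of the usable sites, which also rules out the white beads' figure. The evidence comes from one cadmium-based system, so I need to check ours directly.

I will run replicate 5 mg portions of loaded, original and solvent-only beads, including no-EDC controls. Activation takes an hour in excess EDC/sulfo-NHS in MES at pH 5. Then comes the cleavable amine N-APPA, overnight in phosphate at pH 8, at increasing doses to confirm saturation. Once free reporter is washed out, 45 minutes in 4 mM TCEP releases 2-thiopyridone. I will pool the supernatant with two washes and read it at 343 nm, clear of bead scattering and dot absorbance.

My answer in nmol/mg is 10⁶ × corrected absorbance × mL, divided by (8,000 × path in cm × mg of beads). Friday's report will give the loaded value as the upper limit for mannose.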